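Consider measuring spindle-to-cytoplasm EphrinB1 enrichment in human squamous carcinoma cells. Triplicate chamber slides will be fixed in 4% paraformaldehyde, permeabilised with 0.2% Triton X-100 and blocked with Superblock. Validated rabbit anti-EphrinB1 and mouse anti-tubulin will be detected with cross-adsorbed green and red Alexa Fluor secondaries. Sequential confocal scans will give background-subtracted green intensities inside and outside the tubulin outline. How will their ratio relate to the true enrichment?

I start from what this staining method was built for: cultured cells with little intrinsic fluorescence, and proteins that formaldehyde can fix in place. Do these cells qualify? Autofluorescence or stray secondary antibody would add green to both regions, and any left after subtraction would pull the ratio towards one. If it made up a tenth of the cytoplasmic reading, a true twofold enrichment would read about 1.9. It would need to rival the specific signal to mislead, which is unlikely in a blocked, paraformaldehyde-fixed monolayer. Cross-adsorbed secondaries and sequential scans also leave bright tubulin little chance of appearing green.

I then wonder about retention, because EphrinB1 is a membrane protein and Triton removes lipid. Preferential loss from the cytoplasm would inflate the ratio. However, fixation comes first, and EphrinB1 has lysines available for crosslinking, so I would not expect 0.2% Triton to strip it as it might from unfixed cells.

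I expect the ratio to track the true enrichment reasonably well, sitting near one if there is none and above one if there is, with slight compression from optical blur and residual background. I would draw the outside region within the same cell's cytoplasm, clear of the chromosomes and plasma membrane.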